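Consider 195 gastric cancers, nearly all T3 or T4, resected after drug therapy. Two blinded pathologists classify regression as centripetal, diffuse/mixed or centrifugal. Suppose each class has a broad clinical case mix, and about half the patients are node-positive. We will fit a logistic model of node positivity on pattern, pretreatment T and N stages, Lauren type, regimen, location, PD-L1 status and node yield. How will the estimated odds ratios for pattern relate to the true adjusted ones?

Imagine that your pathologists agreed and the model converged, yet the odds ratios for pattern proved badly wrong. Working backwards, I would first ask whether the covariates had left enough independent variation in pattern. Pretreatment T and N stages are correlated, but that mainly makes their own coefficients imprecise. It hurts the pattern estimates only insofar as the covariates predict pattern itself. To double a standard error, they would need to explain roughly three quarters of its variation, which is implausible with a broad case mix in every class. Having nearly all tumours at T3 or T4 mostly limits what you can learn about T stage.

The next place I would look is the fitting, because ordinary logistic regression pushes coefficients slightly away from zero without any warning. You have about 97 patients with each outcome and perhaps 12 to 15 parameters. As a rough estimate, that could inflate log odds ratios by about a tenth, turning a true odds ratio of 3 into about 3.3. This is small beside the sampling uncertainty, since with reasonably balanced classes the 95% interval would extend roughly twofold or a little more in each direction. Serious inflation would require a very small class or one with almost uniform nodal status, and nothing you describe suggests either.

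Your estimated odds ratios should therefore approximate the true adjusted ones, with fairly wide intervals and a slight tendency to lie too far from 1. Collinearity among the staging variables should not materially distort them. Fit the model as planned, merging the few lower T stages with T3 and pooling any rare regimens. Firth's penalisation would reduce the small remaining bias, but it is unlikely to change your conclusion.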